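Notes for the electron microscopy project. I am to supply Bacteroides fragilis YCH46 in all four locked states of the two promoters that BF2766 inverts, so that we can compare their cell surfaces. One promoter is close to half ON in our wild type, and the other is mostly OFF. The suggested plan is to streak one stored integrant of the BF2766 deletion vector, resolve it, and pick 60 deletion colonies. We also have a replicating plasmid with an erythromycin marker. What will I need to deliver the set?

All 60 colonies would trace to one integrant. Without BF2766 neither promoter flips, and in YCH46 the deletion can return a single combination despite the nearly balanced promoter. Shared ancestry is a plausible reason, though only an inference.

I will therefore make several lineages from separate conjugations and run orientation-specific PCR on a few mutants from each. If that gives me the set, I will keep it. If the lineages differ but are internally uniform, I will add lineages to find the common states. If they all match, or a rare state is lacking, I will restore the gene and then lose it again, which gives all four in this strain.

1. I will introduce BF2766 on our nonintegrating plasmid into one verified mutant and grow it with erythromycin.
2. I will check by PCR that each promoter occurs both ways round, trying longer passage if it does not.
3. I will passage several separate cultures without erythromycin, plate, and patch to identify sensitive colonies.
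4. I will type about 30. If a state is absent, I will multiply its two orientation frequencies, from quantitative PCR on those cultures, to approximate its frequency p. For 95% odds I need ln(0.05)/ln(1 − p) independent clones, which is about 600 at 0.5%.
5. I will restreak, confirm that the plasmid and BF2766 are gone, and retype after passage.

This route is not known to be more efficient than the others, so if curing fails or a state stays missing, I will try allelic exchange.

The microscopists also need expression data. In YCH46, locking the mostly OFF promoter ON raises expression from the other ON locus by tens of times, and the reverse does not happen. I will measure both transcripts in each strain and hand those over with the cultures.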